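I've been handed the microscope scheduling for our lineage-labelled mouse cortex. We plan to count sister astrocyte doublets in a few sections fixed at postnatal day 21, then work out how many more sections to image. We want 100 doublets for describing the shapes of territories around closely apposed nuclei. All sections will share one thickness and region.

A snapshot of pairs makes me wary, because any pool reflects both filling and emptying. In yeast, extra release from prion aggregates can leave soluble protein level because the aggregates keep recapturing it. Similarly, doublets stay near 20% of labelled astrocytes from day 4 to day 21 as division fades, apparently because later sisters often stay together.

That misleads only if I infer recent division. We want closely apposed nuclei, and a pair formed two weeks ago qualifies as well as one formed yesterday. The standing number is exactly what I need.

I'll count sisters within about 6 µm in the pilot sections, divide 100 by the mean doublets per section, and book time for that many, spread across animals. The ordinary doublet count will do.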